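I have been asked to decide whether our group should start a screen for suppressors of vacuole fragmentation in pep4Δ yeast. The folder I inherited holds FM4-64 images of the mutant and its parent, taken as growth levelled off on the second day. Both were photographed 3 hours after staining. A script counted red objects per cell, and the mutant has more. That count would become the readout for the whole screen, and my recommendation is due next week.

Before I recommend anything, I need to know whether those objects are vacuoles. Early stationary cells deliver this dye slowly, taking about 3 hours where growing cells take half an hour. The parent is probably fine, but pep4Δ, like atg15Δ, often still has dye in transit by then. We could end up screening for faster dye delivery.

I will first look for red cell outlines and for dots that match no vacuole in transmitted light. Then I will restain with 2 µM dye for 5 minutes and chase for 3, 4 and 5 hours at 30 °C, using each culture's spent medium throughout. Staggered pulses will keep the age at imaging constant, and the parent will get the long chases too. Tallying clear rims against surface or punctate signal will give me the shortest usable chase for each strain.

The evidence on this delay is thin, so I cannot assume that waiting cures it. If it persists, I will report the incompletely labelled fraction and count vacuoles independently. I will back the screen only if fragmentation survives that check.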